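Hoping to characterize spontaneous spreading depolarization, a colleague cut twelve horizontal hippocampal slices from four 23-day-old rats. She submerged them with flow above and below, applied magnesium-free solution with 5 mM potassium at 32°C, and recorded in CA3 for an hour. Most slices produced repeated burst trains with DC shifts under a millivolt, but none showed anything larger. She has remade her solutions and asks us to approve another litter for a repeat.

**Review**

Another litter will probably behave the same way, because species and chamber largely decide whether spreading depolarization (SD) appears in this solution. About three quarters of submerged rat slices give seizure-like events, while SD is rare or absent. Neither youth nor two-sided flow overcomes that.

She should order mice and keep her chamber. Roughly 80% of mouse slices produce SD with flow on both sides, against about 20% with flow on top alone. She should still record in CA3 for the whole hour, as first events take over half an hour on average. SD should be identified by a negative shift of around 3 mV together with a slowly travelling rise in light transmission. The mouse slices will also provide a positive control for her rig.

If rats are essential, she can use a true interface chamber or trigger SD with focal potassium. Her existing recordings are useful seizure data, although they cannot show that SD never occurs. The 95% upper bound is about 3/n, or 25% here, and higher if slices cluster by animal.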